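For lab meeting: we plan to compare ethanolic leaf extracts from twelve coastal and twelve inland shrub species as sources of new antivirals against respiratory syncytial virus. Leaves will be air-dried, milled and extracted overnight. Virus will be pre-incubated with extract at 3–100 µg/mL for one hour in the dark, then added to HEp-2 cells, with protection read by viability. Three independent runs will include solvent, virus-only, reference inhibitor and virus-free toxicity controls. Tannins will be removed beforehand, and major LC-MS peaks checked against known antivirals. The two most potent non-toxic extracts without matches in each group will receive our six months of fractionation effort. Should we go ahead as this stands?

I need this screen to pick four extracts worth six months of work, so potency has to reflect chemistry that is both distinctive and useful. The solvent, toxicity and reference controls cover the ordinary assay failures, and the virus-free wells should expose extracts that distort the viability signal. Tannins would be the obvious nonspecific inhibitors, but they are being removed.

What else will all these extracts share? Ethanol extracts chlorophyll, and drying and overnight soaking allow it to break down into pheophorbides and related pigments. These enter membranes and generate singlet oxygen in light. RSV is enveloped and cannot repair itself, so it can be inactivated at concentrations that spare cells. Mixing virus with extract first favours exactly this kind of hit.

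The dark pre-incubation helps, but covers only that hour. Nothing stated protects the mixing, plating or inspection, and by plating time the pigment will already be in the envelope. A pheophorbide making up just 0.1% of an extract would reach about 170 nM at the top dose. From memory, such compounds can inactivate enveloped viruses at submicromolar levels under ordinary lighting, though I am unsure how brief an exposure suffices or whether darkness abolishes all their activity. Labs report mixed results on whether such traces can account for an extract's protection.

Would LC-MS catch this? It might for an abundant pigment, but checking only major peaks assumes that the active compound is plentiful. A minor, potent pigment would leave an extract looking active, non-toxic and unmatched, which is precisely our selection rule. Three runs would reproduce the effect, and differences in pigment breakdown could even resemble a coastal versus inland difference.

The risk of spending six months isolating a familiar chlorophyll product is too plausible to proceed unchanged. I would run the screen, but before choosing the four, search the existing LC-MS data specifically for these pigments and retest the leading extracts after pigment depletion, under minimal light throughout. Fractionation should go to those that keep their potency.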